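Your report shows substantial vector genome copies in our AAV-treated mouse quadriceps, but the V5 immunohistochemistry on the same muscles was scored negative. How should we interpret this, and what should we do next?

The vector reached the muscle, but we can't yet say whether the protein is made. The genome assay also counts DNA that is silent or outside the fibres, while immunohistochemistry can miss a weakly expressed or masked tag.

I would suspect detection first. Check whether the run included a V5-positive control processed in the same way, because without one the negative means little. Repeat with that control and untreated muscle, using a rabbit anti-V5 to avoid mouse IgG background. For paraffin sections, compare retrieval at pH 6 and pH 9.

The most informative next step is RT-qPCR and a western blot on frozen muscle. Use DNase and a no-RT control, since vector DNA will otherwise pass for transcript. A positive blot means the staining needs work. RNA without protein suggests an unstable, secreted or cleaved product, so try an antibody against the protein itself, test serum if relevant, and confirm that the tag is in frame. Little or no RNA points to the promoter, a damaged vector genome or collection too early, as expression usually takes two to four weeks to build.

An H&E is also worthwhile, since infiltrates and central nuclei would suggest immune clearance of expressing fibres. If only fixed tissue remains, RNAscope is the fallback. Please send us the construct map, route and time point before treating more mice.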